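When you take something away, what else leaves with it? Microbiologists asking whether certain gut bacterial spores need calcium as a wake-up signal can mop it up with a chemical. The spores stay dormant, and the signal looks essential. But the mop also removes traces that the germination machinery probably needs for another purpose.

Immunologists face something similar when they deplete Sec22b, a protein serving one delivery route inside cells. A set of enzyme-carrying compartments can vanish as well, and these help the cell display antigens in their own right. In both fields, a single removal may have two consequences, with just one getting the credit.

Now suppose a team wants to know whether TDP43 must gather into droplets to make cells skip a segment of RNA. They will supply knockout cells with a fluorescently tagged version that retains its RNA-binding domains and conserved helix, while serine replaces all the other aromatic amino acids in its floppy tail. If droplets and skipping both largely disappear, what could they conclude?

This is another wholesale removal aimed at a single effect, and whatever else depends on the missing material will fail with it. The aromatics are the calcium, and droplet formation is the wake-up signal. Calling droplets essential would overreach. The team could say only that some of those amino acids matter.

The analogy cannot say which, but the answer is known. Two tryptophans beside the helix help with skipping, by an unknown means, and keeping the helix does not make up for them. Droplets still form when they alone are replaced. The team should therefore treat the aromatic types separately, changing only the tail's phenylalanines to serine and testing the tryptophans in another construct, at equal protein levels. The phenylalanine version fails to condense yet skips nearly normally, which argues against a need for visible droplets in this assay.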